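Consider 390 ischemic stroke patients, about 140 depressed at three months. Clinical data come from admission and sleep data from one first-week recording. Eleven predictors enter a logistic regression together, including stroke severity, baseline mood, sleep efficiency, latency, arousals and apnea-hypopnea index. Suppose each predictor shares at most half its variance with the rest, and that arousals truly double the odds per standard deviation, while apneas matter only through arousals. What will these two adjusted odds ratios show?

Let's draw the arrows first: apneas lead to arousals, and arousals lead to depression. With both in the model, the arousal coefficient compares patients with the same apnea index, so it retains its effect. The apnea coefficient compares patients with the same arousal index, which blocks its only route to the outcome.

We might worry that measures from one night overlap too much for the regression to separate them. But sharing at most half their variance caps the variance inflation factor at two, so standard errors grow by at most about 1.4 times. With 140 cases and 250 non-cases, an uncorrelated standardised predictor has a standard error of roughly 0.11 on the log odds scale. Allowing for the overlap and the other effects in the model, we get roughly 0.13 to 0.17. A doubling of odds is 0.69 on that scale, four or five standard errors from zero. We would need shared variance nearer 85 or 90% before that effect became hard to see.

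We should also ask whether one night measures arousals well enough. If the causal quantity is habitual arousal burden, noise would weaken its coefficient and let the apnea index pick up some of the remainder. With reasonably reliable scoring that should be a modest shift, and reversing the picture would require a very poor arousal measure. If the stated doubling refers to the recorded index, the issue does not arise.

So we expect an adjusted odds ratio near 2 per standard deviation for arousals, with a rough 95% interval of 1.5 to 2.8, and one near 1 for the apnea-hypopnea index, with a rough interval of 0.7 to 1.4. Apneas may well show an association on their own. Their adjusted value near 1 means they add nothing once arousals are held fixed, even though they still matter by causing arousals.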